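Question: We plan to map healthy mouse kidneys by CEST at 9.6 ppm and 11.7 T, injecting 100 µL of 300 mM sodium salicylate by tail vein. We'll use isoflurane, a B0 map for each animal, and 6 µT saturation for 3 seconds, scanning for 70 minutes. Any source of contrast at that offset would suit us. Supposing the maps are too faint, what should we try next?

Best answer: Most people would suspect a misplaced saturation frequency, but your B0 maps already cover that.

Look instead at the choice to inject the very molecule you detect. That feels like the best possible case, yet signal depends on how much reaches the tissue. A precursor that travels better and converts quickly can outdo its own product.

For salicylate, that precursor is aspirin. It is silent in a phantom, but blood and liver esterases uncover its phenolic proton within minutes. Treating sodium salicylate as the ceiling could make you abandon a workable experiment.

Try aspirin DL-lysine. At the same molar dose, expect a faster rise and roughly three times the kidney contrast, possibly through better delivery, though the evidence is thin. Dissolve it fresh in sterile water at 300 mM (about 98 mg/mL) and inject 100 µL intravenously, confirming that this high dose, roughly 240 mg/kg of aspirin, is tolerated. Keep your scan settings and look for the peak at 30–40 minutes.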